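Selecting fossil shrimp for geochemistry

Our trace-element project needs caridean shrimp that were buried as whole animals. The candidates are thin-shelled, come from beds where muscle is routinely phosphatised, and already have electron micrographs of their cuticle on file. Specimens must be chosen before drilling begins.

Choosing by intact lamination could send shed shells for analysis. Thin prawn moults can keep their finest laminae, and these shrimp may too.

1. Disregard layering until tested on independently classified specimens, since it cannot establish even a likely carcass.
2. Accept bodies containing muscle, which moults never hold.
3. Check doubtful bodies against ultraviolet emission spectra of local muscle and cuticle, because both glow.
4. Label well-exposed, verifiably empty bodies as moults, especially those missing only the carapace after quiet, rapid burial. Leave the others unassigned and undrilled.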